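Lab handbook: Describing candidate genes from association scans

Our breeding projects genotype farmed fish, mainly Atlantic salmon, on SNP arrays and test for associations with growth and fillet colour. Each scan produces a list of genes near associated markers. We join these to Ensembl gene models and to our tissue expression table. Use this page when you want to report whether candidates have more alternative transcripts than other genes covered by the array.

Transcript totals are produced by annotation software, which assembles models from evidence and may retain only a limited number per gene. For salmon in release 112, the totals go no higher than ten. Nobody should assume the cause is settled, but a simple average would treat possibly truncated values as complete. Steps 2 to 5 matter most.

1. Count unique transcript IDs for every gene in the genome, and list how often each total occurs. Repeat this for each species and release, because a candidate list is too small to reveal the shape.

2. Look for a hard stop at a small or round total, particularly one where genes accumulate. Compare those genes with long reads or another annotation if available, since extra isoforms there support a cap. If the totals just peter out, omit the ceiling handling below.

3. Label the histogram's closing bar "ten or more", or the equivalent for your file, so that readers do not mistake it for a biological maximum.

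4. Record the proportion of each group in that bar. A group's mean is short by this proportion multiplied by the average number of models those genes lost. Only the proportion can be read from the file.

5. Drop those genes from candidates and controls alike before averaging, because their totals are ambiguous. State that the means cover genes under the ceiling. Dropping them pushes the means down and is not a proven cure for bias. They remain in the association and expression results.

6. Take controls from genes that met the same marker coverage and filtering rules, because only those could have become candidates.

7. Use a Wilcoxon test with labels permuted inside expression bins, since well-expressed genes tend to be better annotated. Test first without the ceiling genes, then with them as one tied highest class. If the verdict changes, write that it depends on uncertain totals.

8. Say "annotated transcripts" in the report, because the fish may make a different number.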